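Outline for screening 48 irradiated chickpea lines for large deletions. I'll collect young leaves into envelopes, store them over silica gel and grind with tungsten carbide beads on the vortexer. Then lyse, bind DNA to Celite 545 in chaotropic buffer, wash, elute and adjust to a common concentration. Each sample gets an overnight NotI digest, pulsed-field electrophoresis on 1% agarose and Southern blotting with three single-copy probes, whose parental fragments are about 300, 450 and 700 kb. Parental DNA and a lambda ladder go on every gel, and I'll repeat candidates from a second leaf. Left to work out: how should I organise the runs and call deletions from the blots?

Your blot needs DNA molecules longer than the 300–700 kb fragments, so consider what the preparation does to their length. Drying leaves allows some breakage, tungsten carbide beads shear DNA while grinding tissue, and binding to Celite, washing and eluting shear it further. You would typically recover pieces of roughly 20–50 kb or less. That is fine for PCR but about tenfold too short here, and almost no molecule will span both NotI sites.

Every sample, including the parent and second leaves, will therefore give a low smear without the expected bands, while the lambda ladder looks perfect. No arrangement of runs will rescue size-based calls.

Instead, isolate nuclei from fresh or flash-frozen young leaves, embed them in agarose plugs, and lyse and digest within the plugs. First confirm that undigested parental DNA stays near the well and that digestion gives all three bands. Then run batches alongside the parent, calling reproducible shifts of a few tens of kilobases or more, or loss of one band while the others persist. Confirm by PCR or sequencing, since NotI is methylation-sensitive and altered sites also shift bands. If you keep the Celite extraction, switch to copy-number qPCR or low-coverage sequencing.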